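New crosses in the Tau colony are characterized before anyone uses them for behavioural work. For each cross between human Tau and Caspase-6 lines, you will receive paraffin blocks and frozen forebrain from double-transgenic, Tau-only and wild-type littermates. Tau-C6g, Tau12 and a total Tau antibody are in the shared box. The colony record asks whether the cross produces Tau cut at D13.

1. Use the frozen forebrain for a denaturing blot. Paraffin staining cannot settle this question, because Tau-C6g labels even wild-type sections, which have no epitope.
2. Incubate 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Together with undigested Tau, this identifies a cleavage-selective antibody dilution.
3. Heat Tau-only lysate (95°C, five minutes) and spin to remove endogenous caspases. Acetone-precipitate the supernatant, resuspend in caspase buffer and digest 100 µg. This tests whether cleaved brain Tau is detectable.
4. Run the controls with 20 µg of each lysate. Follow Tau-C6g with a light-chain-specific secondary, since mouse heavy chains migrate near Tau.
5. Probe duplicates with Tau12 and for total Tau. Losing only Tau12 signal indicates that digestion worked.
6. Record "positive" for a Tau-sized band absent from wild-type and undigested recombinant lanes. Implicating Caspase-6 requires more signal than in Tau-only mice.
7. Otherwise record "inconclusive". Tau-C6g can miss cleaved brain Tau despite a good standard, and detection in vivo is unproven.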